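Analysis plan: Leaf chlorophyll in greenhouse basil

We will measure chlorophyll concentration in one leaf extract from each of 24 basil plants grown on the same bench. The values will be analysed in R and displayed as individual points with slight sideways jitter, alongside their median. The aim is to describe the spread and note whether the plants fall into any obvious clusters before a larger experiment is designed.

Nearby peaks can be hidden when a density display, such as default `vioplot`, smooths them into one bulge. Our figure shows every measurement without smoothing, so that cannot happen, and jittered points are the appropriate display for fewer than 50 observations.

We will therefore inspect the points as planned and report the median, interquartile range and any conspicuous gap. If none appears, we will write that no obvious clusters were seen among these 24 plants, recognising that so few can reveal only widely separated groups.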